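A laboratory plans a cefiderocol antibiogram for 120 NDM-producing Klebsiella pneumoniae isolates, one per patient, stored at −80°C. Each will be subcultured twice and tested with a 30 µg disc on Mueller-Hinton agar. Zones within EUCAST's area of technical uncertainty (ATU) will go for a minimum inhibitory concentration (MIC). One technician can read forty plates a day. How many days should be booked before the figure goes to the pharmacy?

Three days would cover the plates, but the timetable assumes that a quick test needs help only inside its declared grey band. When a stand-in measurement responds to its medium, and many samples lie near the cut-off, a modest shift can carry results right across that band. They then look decisive and escape checking.

Here the stand-in is the zone, and in metallo-β-lactamase-producing Enterobacterales its known error is towards resistance. MICs near the breakpoint, disc brand and the agar's iron, which affects drug uptake, probably all contribute. The pharmacy could be told that a useful drug is nearly useless.

Zones below the ATU can be falsely resistant, sometimes in most isolates, so the schedule must allow for confirming every resistant or uncertain result. As that could mean most of the collection, it is simpler to book microdilution for all 120. Use iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, incubated in air at 35 ± 1°C for 18 ± 2 hours. Count MICs of ≤2 mg/L as susceptible, subject to the current breakpoint table. Divide 120 by the bench's daily microdilution capacity, add time for subculture and the final overnight incubation, and promise the figure for that date.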